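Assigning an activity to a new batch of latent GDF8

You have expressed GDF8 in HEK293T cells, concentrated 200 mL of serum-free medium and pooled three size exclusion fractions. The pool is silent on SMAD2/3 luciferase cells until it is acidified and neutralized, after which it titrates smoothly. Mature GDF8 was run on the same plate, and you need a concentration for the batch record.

The usual approach is to interpolate from the standard curve, but this credits GDF8 with everything the reporter detects. Host proteins survive size exclusion, and a latent contaminant would also be silent before acid and titrate afterward. TGFβ is a plausible culprit, though unproven, so measure the background in each batch.

1. Purify empty-vector medium identically, matching volume, fractions and concentration factor.
2. Hold sample, mock and buffer at pH 2.5 for one hour, then neutralize. Keep untreated aliquots.
3. Assay non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11. Verify that it silences a comparable dose of standard.
4. Convert responses to concentrations first, because the curve is nonlinear. Record GASP1-sensitive activity as (GDF8 equivalents without GASP1 − equivalents with GASP1) × dilution factor.
5. Check that dilutions agree, standard spiked into activated mock is recovered, and the resistant signal resembles the activated mock. If background dominates, purify further.
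6. Confirm without acid on reporter cells transfected a day earlier with the activating protease TLL2, including mock, GASP1 and no-TLL2 controls.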